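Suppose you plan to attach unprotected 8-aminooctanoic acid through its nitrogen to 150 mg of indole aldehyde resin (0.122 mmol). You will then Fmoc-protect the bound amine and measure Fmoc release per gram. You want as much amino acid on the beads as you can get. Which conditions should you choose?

**1. Which solvent and drying agent work?**

Use acetic acid/methanol with molecular sieves. Dichloromethane and THF dissolve this compound poorly. Despite the acid, sieves give roughly triple the loading of trimethyl orthoformate.

**2. How is the imine formed?**

Combine the resin, 5 g of 3 Å sieves and 5 mL anhydrous methanol. Add 2.43 mmol amino acid dissolved in 7.5 mL glacial acetic acid. Shake horizontally for 18 hours at 37 °C.

**3. What follows?**

Decant the suspension off the sieves. Working vented in a hood (hydrogen, possible HCN), stir with 229 mg NaBH3CN in 2.5 mL anhydrous methanol for 18 hours at room temperature. Wash away dust with methanol, collecting liquids as cyanide waste.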